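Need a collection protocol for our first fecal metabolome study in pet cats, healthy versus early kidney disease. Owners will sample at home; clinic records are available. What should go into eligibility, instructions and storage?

Enroll cats aged seven or older with stable IRIS stage 1 or 2 disease, plus age-matched controls with recent normal creatinine, SDMA, urinalysis and T4. Exclude diabetes, hyperthyroidism, gut disease, antibiotics within three months and probiotics within one. Renal diets are your biggest confounder, so recruit before the switch and record food and medications.

Supply gloves, tubes, ice packs and nonabsorbent litter, and separate housemates. Owners should collect urine-free stool, ideally within two hours, on three days, noting times and consistency. Have them freeze it immediately without preservative and deliver it frozen within a week. If freezing is impractical, use a validated ethanol-based kit for everyone.

Homogenize cold, store 100 mg aliquots at minus 80°C, and normalize to dry weight. Include litter and tube blanks, and pilot the kit with five owners.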